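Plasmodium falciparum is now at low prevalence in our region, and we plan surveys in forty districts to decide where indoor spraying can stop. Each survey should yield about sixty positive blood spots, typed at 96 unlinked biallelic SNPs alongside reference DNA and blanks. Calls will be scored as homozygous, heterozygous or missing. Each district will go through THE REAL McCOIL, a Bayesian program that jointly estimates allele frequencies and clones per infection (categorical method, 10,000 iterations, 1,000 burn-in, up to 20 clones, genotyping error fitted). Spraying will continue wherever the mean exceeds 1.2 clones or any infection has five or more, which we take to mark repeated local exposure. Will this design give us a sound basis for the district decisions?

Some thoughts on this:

Each blood spot yields a count of heterozygous calls, from which clone number is inferred. Scattered miscalls should matter little. A 1% error rate gives about one false heterozygous call in 96, whereas two unrelated clones at a minor allele frequency of 0.3 give about forty. The controls and fitted error term should handle that separation.

Sampling error in the mean is also tolerable. With a standard deviation of half a clone, sixty infections give a standard error near 0.065, which blurs only districts close to 1.2.

High clone numbers are less well anchored. At the same allele frequency, four clones give about 72 heterozygous loci and five give 80, with a standard deviation near four. More seriously, low transmission often leaves parasites closely related and many loci locally fixed. Such loci look homozygous however many clones are present, and missing calls say nothing either. For a poorly informative sample, the estimate can drift toward a prior extending to twenty, or linger near its starting value in a poorly mixing chain. One spurious estimate of fifteen among 59 single infections lifts the mean to 1.23 and trips both rules. Even a 1% rate of false high estimates would flag about 45% of districts.

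An accurate count still does not establish local exposure. One mosquito can transmit several clones, and a traveler can import five. Conversely, sustained local spread of one lineage produces single-clone infections, so a district that still needs spraying could pass both tests.

As written, the design is unlikely to be a sound basis for these decisions. Confidence in that judgment is fairly high, though the frequency of misclassification is uncertain. Base withdrawal on locally acquired case incidence, established with travel histories, and use clone numbers as supporting evidence without the single-infection trigger. Before using any district mean, check that its high estimates are backed by abundant heterozygous calls and agree across longer chains started from different values.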